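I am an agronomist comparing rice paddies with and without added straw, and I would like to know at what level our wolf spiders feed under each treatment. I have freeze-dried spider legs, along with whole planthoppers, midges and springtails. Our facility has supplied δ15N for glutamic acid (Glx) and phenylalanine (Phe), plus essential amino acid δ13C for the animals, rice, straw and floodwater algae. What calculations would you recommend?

The key is to give the spiders a different equation from their prey. Most consumers increase D, the Glx minus Phe δ15N difference, by around 7.6‰, whereas spiders apparently manage only 1.9‰. The conventional calculation would put a spider living on strict herbivores at 2.25 when it belongs at 3.

First, use your carbon data to estimate f, the algal share of protein, for every sample. Count straw-derived protein as terrestrial, even when it arrives through midges. Being wrong by 0.1 moves the answer by about 0.15 levels.

Second, calculate each sample's producer baseline as β = 3.4f − 8.4(1 − f).

Third, find the spiders' trophic position:

TP = 2 + (D − β − 1.89) / 7.64

This removes their small enrichment and credits it as a whole step. Dividing everything by 1.89 would inflate the ordinary steps below them.

Fourth, place the prey with TP = 1 + (D − β) / 7.64. Resist adjusting β to bring them to 2. Springtails that eat microbes can really be near 3, and that may be part of your straw effect.

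Fifth, within each of the algal, rice and straw pathways, subtract the lowest prey's D from that of spiders relying on that pathway. Intermediate consumers enlarge this gap, so it is only a rough ceiling on spider enrichment. A ceiling well under 7.6‰ counts against the conventional value. This is worth checking because little evidence underlies the 1.89.

Sixth, simulate the uncertainty by repeatedly drawing f, the measurements and the constants. Use standard deviations of 1.39‰ for the spider step, 0.6‰ for other steps, 0.9‰ for the algal baseline and 1.6‰ for the plant baseline.

Finally, see whether spiders stand roughly one level above their prey, weighted by diet. Revising the spider constant would move both treatments equally. However, wolf spiders do eat each other, and the formula undercounts those links.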